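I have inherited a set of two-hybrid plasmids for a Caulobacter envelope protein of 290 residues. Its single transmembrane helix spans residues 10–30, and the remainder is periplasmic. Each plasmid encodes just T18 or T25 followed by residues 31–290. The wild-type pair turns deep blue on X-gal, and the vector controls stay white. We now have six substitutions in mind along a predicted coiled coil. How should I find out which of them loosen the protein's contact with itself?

Use the plasmids you have and run an ordinary mutant comparison. Redesign is needed when fusions retain their membrane anchor, since these can stay positive despite a damaged interface, possibly through local concentration or bridging by periplasmic partners. Your inserts begin at residue 31, after the helix, and carry no signal peptide. They already place the domain in the cytoplasm, and your controls show that it interacts there.

1. Introduce each substitution into both the T18 and T25 plasmids, and sequence the inserts. Both partners should carry the change, as they would in a mutant cell.

2. Cotransform each pair into your cyaA-deficient reporter strain. Transform the wild-type pair and vector controls on the same day.

3. Spot several independent transformants on selective plates containing 40 µg/mL X-gal and 100 µM IPTG. Include the controls on every plate and incubate overnight at 30°C.

4. Score reproducibly pale or white spots as candidates for weaker self-interaction. Score blue spots as retaining detectable interaction, without assigning affinities to the shades.

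5. Immunoblot the candidates beside wild type, because a degraded fusion also gives a white spot.

6. Check representative pale and blue mutants in the full-length protein. In a cysteine-free background, place one interface cysteine within about 8 Å of its counterpart, and use a more distant site as a negative control. Verify that these variants keep their original phenotypes. Treat cells with 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands with wild type. A fainter band can reflect either separation or a changed conformation.

7. Test function separately, since weaker self-interaction can accompany either increased or decreased activity.

You can start the mutagenesis without changing the insert boundaries.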